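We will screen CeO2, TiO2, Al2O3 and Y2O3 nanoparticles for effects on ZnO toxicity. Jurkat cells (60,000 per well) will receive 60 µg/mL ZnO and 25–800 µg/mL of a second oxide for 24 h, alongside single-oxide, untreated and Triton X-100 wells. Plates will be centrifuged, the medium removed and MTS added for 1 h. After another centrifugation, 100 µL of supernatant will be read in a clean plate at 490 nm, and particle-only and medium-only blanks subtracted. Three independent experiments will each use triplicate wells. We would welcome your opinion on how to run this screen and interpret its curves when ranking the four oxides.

The detail that stands out is the top dose of 800 µg/mL. Suspended TiO2 or CeO2 at that concentration scatters enough light at 490 nm to make a well of dead cells look viable, which would mimic protection against ZnO.

For that to distort the ranking, however, a substantial amount of particles would have to reach the reading plate and escape the blank correction. These dense oxides agglomerate in culture medium and pellet readily. Particles that stay suspended are mostly discarded with the medium, while those that pellet are left behind when the supernatant is transferred after the second spin. The MTS formazan is soluble and travels with the supernatant. Particle-only blanks then account for the small remainder. Optical interference is therefore adequately controlled, and I would run the screen as designed, pipetting clear of the pellets and matching blanks to each oxide and dose.

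For analysis, express the corrected absorbance relative to untreated cells, with Triton X-100 defining complete killing. Average the triplicates within each experiment and treat the three experiments as the independent replicates. Plot each mixture against the concentration of the second oxide, alongside the ZnO-only level and that oxide's own curve.

A dose-dependent rise above the ZnO-only level indicates protection, and a flat curve indicates no detectable effect. A fall indicates added toxicity, which the single-oxide curve will help you attribute. For example, a curve that rises and then falls where the oxide alone becomes toxic suggests protection limited by that oxide's own toxicity.

Rank the oxides by the concentration needed to recover half of the signal lost to ZnO, and report maximum recovery alongside it. List any that never reach half recovery by their maximum effect, and treat differences within the variation between experiments as ties. A reproducible rise in this assay can be read as real preservation of the cells' metabolic activity.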